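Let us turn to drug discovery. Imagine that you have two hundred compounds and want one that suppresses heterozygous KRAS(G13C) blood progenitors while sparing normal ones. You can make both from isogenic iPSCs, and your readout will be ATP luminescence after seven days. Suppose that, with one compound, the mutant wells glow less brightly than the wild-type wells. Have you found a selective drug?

Divide each genotype's signal by its own vehicle control before you compare anything. You need to, because these cells grow differently with no drug at all. Give iPSC-derived progenitors only SCF and FLT3L, and the mutants cycle more and die less than wild type. Include IL-3, and you harvest fewer mutants than wild-type cells. In a rich cocktail, then, an inert compound can look selective.

Your first step is to learn your baseline, since this result differs from one lab to another. Sort Lin−CD34+CD43+ cells on day 14 of differentiation and put 4,000 in each well of a 48-well plate. Grow both genotypes in three media: SCF and FLT3L, those two with IL-3, and those three with TPO. Start IL-3 at 10 nanograms per milliliter and everything else at 50.

A week later, count live cells against beads. Use EdU and a DNA stain for cycling, and the sub-G0/G1 fraction and Annexin V/7-AAD for death. Please don't substitute BCL-xL, because surviving mutants make more of it even when the population has no survival edge. Do this with three differentiations. You should expect the order to switch with IL-3, and you should record the order you actually see in each medium as your baseline.

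Now, which medium do you screen in? The lean one gives poorer viability and noisier assays, so a workable choice is all four cytokines. Put vehicle wells for both genotypes on every plate, and calculate treated ATP over vehicle ATP within each genotype. That fraction tells you what the compound does in rich medium. Whether it removes the mutant's advantage in lean medium is a separate question.

So go back to your dim wells and work out the two fractions. Advance that compound only if the mutant fraction is reproducibly the smaller one and the wild-type fraction stays near one.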